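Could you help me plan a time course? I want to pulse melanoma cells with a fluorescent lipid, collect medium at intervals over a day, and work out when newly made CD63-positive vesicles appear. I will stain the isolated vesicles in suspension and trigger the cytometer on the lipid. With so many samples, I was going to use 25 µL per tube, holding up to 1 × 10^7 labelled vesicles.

Give every time point 100 µL, with 10 µg/mL anti-CD63 and the same number of labelled vesicles, up to 1 × 10^7. With certain melanoma vesicles and at least one antibody, that full input reads about fourfold lower in 25 µL, and doubling the antibody does not significantly help. Smaller inputs read higher in that volume, so changing yields could distort your curve. Shrink the stain only if a split sample at your chosen input gives matching percentages in both volumes at 10 µg/mL. Otherwise, run the whole course in 100 µL.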